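When a procedure also changes what animals eat, poor nutrition can pass for the procedure's effect. Mouse pups separated from their mothers and weaned early onto recovery gel are underweight and high in stress hormone. On moistened chow they stay near normal, so the apparent cost of separation may be malnutrition. Such an experiment changes two things and credits one.

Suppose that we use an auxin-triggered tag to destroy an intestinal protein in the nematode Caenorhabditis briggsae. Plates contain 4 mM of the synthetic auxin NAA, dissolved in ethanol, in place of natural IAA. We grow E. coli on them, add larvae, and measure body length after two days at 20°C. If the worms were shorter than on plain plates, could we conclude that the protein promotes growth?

Here the treatment reaches the food too, and underfed animals are small whatever else is done to them. The bacterial lawn, like the gel, may supply too little, exaggerating the protein's importance. For this species, that is a suspicion to check by comparing lawns and untagged worms across plates.

Leaving out IAA is no safeguard. At 4 mM, both it and ethanol-dissolved NAA support poorer lawns than the potassium salt, K-NAA, dissolved in water. The evidence is qualitative and the cause unknown, so form and solvent both count as variables. Include controls with matching ethanol, and if lawns differ, supply equal amounts of concentrated bacteria. K-NAA and IAA can also give different phenotypes, with neither consistently better, so pilot both on body length, with solvent and untagged controls.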